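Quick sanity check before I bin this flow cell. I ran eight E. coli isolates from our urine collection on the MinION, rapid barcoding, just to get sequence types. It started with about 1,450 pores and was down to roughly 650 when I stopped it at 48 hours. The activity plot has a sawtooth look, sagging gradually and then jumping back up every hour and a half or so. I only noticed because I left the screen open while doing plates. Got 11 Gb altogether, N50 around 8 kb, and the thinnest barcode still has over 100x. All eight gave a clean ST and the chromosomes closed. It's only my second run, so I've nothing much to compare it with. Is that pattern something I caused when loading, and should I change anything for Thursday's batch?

You didn't cause it, and there's nothing to change for Thursday. The sawtooth is MinKNOW's routine pore scan, which runs every 90 minutes by default. Each channel has four wells but reads from only one at a time, so activity sags as pores become blocked, then jumps when the software switches to the best available ones.

Going from 1,450 to 650 pores over 48 hours is healthy wear, and 11 Gb with an 8 kb N50 is a good rapid barcoding result. A loading problem usually shows from the start, either as a dead patch on the channel map from an air bubble or as lots of pores sitting empty from too little library.

I wouldn't bin the flow cell yet, because it probably has another small run in it:

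- Wash it with the Flow Cell Wash Kit, which digests the old library and often frees blocked pores. Add storage buffer and keep it at 2 to 8 °C, never frozen.
- Run a flow cell check before reloading, once it's back at room temperature. With around 500 pores or more, it's worth trying another eight isolates for sequence typing, though expect a lower yield. With a few hundred, save it for one or two repeats.
- Use different barcodes next time, so that any carryover can't be assigned to your new isolates.

Have a fresh cell to hand if Thursday's results are urgent. If the used one runs out of steam, you can load a new library on the fresh cell and pool the reads for each isolate.

You can also stop sooner. About 50x is comfortable for typing and usually enough to close the chromosome, which means roughly 250 Mb per E. coli barcode. Stopping when the thinnest barcode gets there would probably halve your run time and leave more pores for reuse. Keep this run's report, as it makes a good baseline for comparison.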